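Feeding hormone precursors to stalled fly larvae is supposed to locate the broken step in making their moulting hormone. But cholesterol can carry a broadly weakened larva through one moult, probably on residual enzyme activity, before it stalls again. Calling that a rescue wrongly implicates cholesterol supply. In any field, reaching an early milestone can be mistaken for being able to finish.

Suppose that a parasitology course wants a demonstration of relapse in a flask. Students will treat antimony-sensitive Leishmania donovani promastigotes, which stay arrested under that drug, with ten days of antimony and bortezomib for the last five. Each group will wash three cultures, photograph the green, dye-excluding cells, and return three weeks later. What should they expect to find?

Here too, a modest achievement is being asked to vouch for a larger one, which invites optimism. Keeping a membrane intact and a fluorescent protein inside is the single moult, and repeated division is completed development. The photographs may promise relapses that never come.

Experience with this regimen, though limited, supplies what the analogy cannot. Such cells can look viable yet mostly fail to regrow, while a resistant line that stains far worse recovers well. Nobody knows why. Expect only a fifth to a quarter of the sensitive cultures to return, leaving nearly half the groups with none. Before term, measure the fraction that regrows for that line and schedule, alongside antimony-only controls. If it is 25%, eleven cultures give about a 95% chance of at least one relapse to show.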